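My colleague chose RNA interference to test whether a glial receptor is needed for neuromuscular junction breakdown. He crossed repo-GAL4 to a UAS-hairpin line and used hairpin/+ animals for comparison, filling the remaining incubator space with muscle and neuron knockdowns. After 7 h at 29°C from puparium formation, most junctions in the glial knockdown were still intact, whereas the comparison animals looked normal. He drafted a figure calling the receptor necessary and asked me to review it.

The figure needs repo-GAL4/+ animals before it can support that claim. Under these conditions, the driver stock alone can leave something like half to two-thirds of junctions undismantled. This requires no effector, so it threatens an RNAi experiment just as it does a shibire experiment. Normal hairpin/+ animals show only that the undriven hairpin stock is harmless.

I recommended the following repeat.

1. Give the driver-only cross the space now used for muscle and neurons. Start driver × background, driver × hairpin and hairpin × background on the same day. This change matters most, because the driver could account for nearly the whole phenotype.
2. Begin testing a second glial driver, such as Gliotactin-GAL4, without any hairpin.
3. Give all genotypes one temperature history that allows time for knockdown. Collect white prepupae together and keep them at 29°C for 7 h.
4. Examine muscle 4 in A3. Record postsynaptic arrest where Dlg fully encloses boutons and filopodia are absent. Separately record presynaptic arrest where HRP reveals two or more distinct, joined boutons.
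5. Take the knockdown proportion minus the greater of the two control proportions. Use a confidence interval that allows for several junctions coming from one animal.
6. If the driver alone arrests many junctions, backcross it or replace it. A bigger sample will not lift the ceiling on the difference.
7. Confirm any excess with an independent, low-baseline driver, and check that other developmental landmarks are on schedule.

I added that images of glial processes are best taken at 2-5 h, and that failure to withdraw would not prove a knockdown effect, since driver-only arrest can look the same.

He should not simply subtract my rough figure. It rests on little evidence, and the cause is unexplained. If his own driver-only animals dismantle normally, his original comparison stands.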